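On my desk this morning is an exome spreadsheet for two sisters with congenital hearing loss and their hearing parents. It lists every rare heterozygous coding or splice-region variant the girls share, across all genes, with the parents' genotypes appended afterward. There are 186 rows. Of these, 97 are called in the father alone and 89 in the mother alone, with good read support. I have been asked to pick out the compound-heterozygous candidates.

Genotypes are inferred from reads, so a parent's allele can go undetected, especially beside a repeat. It then appears as a variant the siblings share but neither parent has, and I would need to read the parental alignments before dismissing it. Here the sheet was built from the sisters first, and 97 plus 89 accounts for all 186 rows. Nothing lacks a parent, so the standard filter loses nothing that way. I'll select genes with one paternal and one maternal variant and send the best pairs for routine confirmation.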